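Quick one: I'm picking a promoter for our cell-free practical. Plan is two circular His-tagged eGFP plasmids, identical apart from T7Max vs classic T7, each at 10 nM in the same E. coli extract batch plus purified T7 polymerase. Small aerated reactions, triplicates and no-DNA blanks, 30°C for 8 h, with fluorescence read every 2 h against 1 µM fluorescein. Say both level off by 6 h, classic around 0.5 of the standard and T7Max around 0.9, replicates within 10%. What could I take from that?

The plasmids differ only in promoter and share the same DNA concentration, extract and polymerase, so the comparison is fair. The ratio is 0.9/0.5, or 1.8, well beyond your 10% scatter. Fluorescence does lag synthesis while eGFP matures, but that takes roughly an hour or less with aeration, and both reactions make the same protein and have levelled off, so it won't explain the gap. The fluorescein gives you a common relative scale for comparing those plateaus.

You could conclude that T7Max yields about 80% more fluorescent eGFP than classic T7 in this extract at 10 nM template. Use T7Max for the practical, and allow about 6 h for full signal.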